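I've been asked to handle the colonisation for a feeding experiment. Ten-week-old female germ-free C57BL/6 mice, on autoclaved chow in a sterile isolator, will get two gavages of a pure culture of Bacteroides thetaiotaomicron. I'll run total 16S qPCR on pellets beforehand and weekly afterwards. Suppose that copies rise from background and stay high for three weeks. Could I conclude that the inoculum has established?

I'd be using a head count to vouch for who is present. That overstates success whenever the count can recover without the intended outcome. It does in antibiotic-treated Jackson mice, where native bacteria restore the total within about four days, with no transfer at all. There, load couldn't distinguish a day's successful co-housing with Taconic donors from a gavage still needing its week, or one failing because of its direction.

But that ambiguity requires other bacteria to supply the signal. My mice start with none and receive one strain. There are no natives to rebound and no slower community members to await, and cells merely passing through wouldn't sustain high counts for weeks.

So yes, that result would show establishment. I'll gavage as planned, keep the ordinary isolator routine, and use total 16S copies.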